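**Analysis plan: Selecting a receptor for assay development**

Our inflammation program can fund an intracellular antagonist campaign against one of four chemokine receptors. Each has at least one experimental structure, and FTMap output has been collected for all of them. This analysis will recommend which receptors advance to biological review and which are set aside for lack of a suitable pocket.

A quick table of pockets reaching 16 clusters could eliminate a tractable receptor. That benchmark derives from soluble proteins, whereas potent ligands of GPCR interiors can occupy hot spots with single-digit counts. We will therefore judge each pocket against others in its own structure.

All available structures will be reduced to the seven-helix domain, given complete side chains, and analyzed with FTMap and FTSite. Ligand and lipid overlays will identify orthosteric and lipid sites. A receptor will advance if an intracellular pocket places first, second or third in either program in at least one structure. Before any exclusion, we will combine counts from hot spots within about 5 Å in a shared cavity and repeat the ranking, marking such passes as less well supported.

Chemokine receptor complexes with known modulators will serve as controls. If no shortlisted hot spot lies within 5 Å of a deleted modulator, we will relax the family's rank limit. The recommendation will state that advancement does not establish druggability, and that modulator-free structures may understate a receptor's prospects.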